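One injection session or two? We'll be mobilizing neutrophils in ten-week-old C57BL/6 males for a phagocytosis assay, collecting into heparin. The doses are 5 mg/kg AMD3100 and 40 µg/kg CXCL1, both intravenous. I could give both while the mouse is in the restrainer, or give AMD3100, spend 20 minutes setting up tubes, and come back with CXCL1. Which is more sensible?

Best answer. Your first option stacks the onset of one drug on the onset of another. Whenever you do that, you've created an exposure that neither drug's individual safety record covers, however routine the doses.

With these two, sparing the mouse a second restraint could leave you with a dead donor and no assay. Simultaneous dosing at your amounts can rapidly kill wild-type mice. It's unexplained, experience elsewhere is mixed, and the risk in unirradiated animals hasn't been quantified, but waiting is cheap.

Use two sessions, AMD3100 first, and set a timer for the full 20 minutes before CXCL1. That spacing has been tolerated and gives roughly 10 to 14 times baseline. Check it on a few of your own mice, with humane endpoints agreed. Stay at the cage after the second injection, and stop dosing if you see distress.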